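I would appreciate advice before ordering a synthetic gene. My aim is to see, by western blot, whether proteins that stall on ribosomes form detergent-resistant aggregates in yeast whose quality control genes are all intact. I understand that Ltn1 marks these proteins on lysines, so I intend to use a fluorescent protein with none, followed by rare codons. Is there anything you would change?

Choose a carrier that stays plentiful after its lysines are gone. Removing them permits Rqc2's alanine-threonine tailing, but lysine-free GFP accumulates poorly, and stalling it at rare arginine codons can leave plain extracts without detectable aggregates.

Order the Protein A ZZ domain with lysines converted to arginines and a lysine-free HA tag. Stall it with a downstream hammerhead ribozyme, leaving no stop codon between them. This pairing yields conspicuous aggregates, although how much each part contributes is uncertain. First blot normally terminating versions with and without lysines. Their bands should be comparably strong.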